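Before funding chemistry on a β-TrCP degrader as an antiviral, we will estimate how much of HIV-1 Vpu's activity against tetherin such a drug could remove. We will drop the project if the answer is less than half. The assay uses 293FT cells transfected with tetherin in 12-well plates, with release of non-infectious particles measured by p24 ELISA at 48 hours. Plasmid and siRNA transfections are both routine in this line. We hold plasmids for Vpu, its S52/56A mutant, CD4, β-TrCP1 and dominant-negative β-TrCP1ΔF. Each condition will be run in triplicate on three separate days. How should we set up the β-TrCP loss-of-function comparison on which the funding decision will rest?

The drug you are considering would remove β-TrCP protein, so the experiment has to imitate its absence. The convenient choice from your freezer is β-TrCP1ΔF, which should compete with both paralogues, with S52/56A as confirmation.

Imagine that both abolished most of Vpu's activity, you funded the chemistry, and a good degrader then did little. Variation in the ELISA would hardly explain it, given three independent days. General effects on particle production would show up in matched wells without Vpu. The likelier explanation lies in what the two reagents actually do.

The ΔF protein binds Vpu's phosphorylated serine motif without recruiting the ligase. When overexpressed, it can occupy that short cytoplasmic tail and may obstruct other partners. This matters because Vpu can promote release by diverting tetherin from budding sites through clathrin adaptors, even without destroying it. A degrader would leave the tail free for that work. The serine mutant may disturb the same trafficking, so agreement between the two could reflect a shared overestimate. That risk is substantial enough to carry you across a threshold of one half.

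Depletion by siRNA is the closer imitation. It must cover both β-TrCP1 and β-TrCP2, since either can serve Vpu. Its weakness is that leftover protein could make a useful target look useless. So imagine the opposite mistake, in which you dropped the project and the target later proved good. Would your CD4 plasmid have protected you? Only if CD4 degradation were at least as hard to block as tetherin antagonism, and nothing here establishes that. Two processes can need very different amounts of the same enzyme. A knockdown could stop one and spare the other even though both require β-TrCP.

This is a risk rather than a prediction, and results on Vpu's need for the ligase are mixed across labs. To make a negative answer trustworthy in your cells, you need a condition with no ligase left.

Make a CRISPR knockout of both paralogues in 293FT and rest the funding on that. Test wild-type Vpu, S52/56A and no Vpu in edited and unedited cells, scoring released p24 as a share of the total. The fraction removable is one minus the ratio of Vpu's gain in the knockout to its gain in unedited cells, and the mutant shows whether any remainder involves the motif. Confirm loss of both proteins and rescue by β-TrCP add-back, then apply your threshold of one half. I am confident this is the decisive comparison, whichever way it falls.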